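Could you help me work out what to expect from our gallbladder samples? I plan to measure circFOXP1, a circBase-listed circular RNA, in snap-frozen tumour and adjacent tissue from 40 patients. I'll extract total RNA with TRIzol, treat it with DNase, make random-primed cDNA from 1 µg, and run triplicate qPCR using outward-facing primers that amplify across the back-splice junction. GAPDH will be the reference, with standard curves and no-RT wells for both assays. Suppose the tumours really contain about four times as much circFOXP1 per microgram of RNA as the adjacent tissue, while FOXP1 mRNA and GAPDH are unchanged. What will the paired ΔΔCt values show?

A fourfold increase should bring the circFOXP1 signal up two cycles earlier in tumour, while GAPDH stays put. Taking ΔCt as circFOXP1 minus GAPDH, and ΔΔCt as tumour minus adjacent tissue, you would expect about −2. That assumes near-perfect doubling. At 90% efficiency the shift would be about −2.2, which your standard curves would convert back to fourfold.

What could undo this is junction signal arising from linear RNA. Outward-facing primers give no product from ordinary FOXP1 cDNA, but reverse transcriptase occasionally switches templates and can create something resembling a back-splice. Your no-RT wells would not reveal that, since it requires the enzyme.

To matter, though, such products would have to rival the real circle in abundance. Template switching is generally rare and tends to occur at short repeated sequences, so it is unlikely to recreate this particular junction in quantity. It would also scale with linear FOXP1, which is the same in both tissues, processed with the same RNA input. It could therefore only add an equal background and slightly shrink the difference. As an illustration, a background as high as 10% of the adjacent tissue's true circle signal would give a ratio of 4.1 to 1.1, or about 3.7-fold, moving ΔΔCt only to −1.9.

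Individual patients will scatter around the average because of biological variation and tumour content. If the SD of the paired differences were roughly one cycle, 40 pairs would give a 95% interval of about ±0.3 cycles. Average the triplicates, run the paired test on the ΔCt values, and convert to fold change afterwards.

The straightforward expectation holds. Your paired ΔΔCt values should centre near −2, corresponding to about four times as much circFOXP1 in the tumours.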